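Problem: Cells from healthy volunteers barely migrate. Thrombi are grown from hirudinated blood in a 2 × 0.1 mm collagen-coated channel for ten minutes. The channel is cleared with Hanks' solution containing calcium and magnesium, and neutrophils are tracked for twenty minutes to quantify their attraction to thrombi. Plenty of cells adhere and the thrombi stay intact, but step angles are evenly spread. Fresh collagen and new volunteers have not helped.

The likely cause is the clearing step. Intact thrombi alone do not sustain directed migration, probably because their attractant signal fades when platelets stop joining them. Normal cells then look defective, and neither divalent cations nor leaving blood stationary in the channel prevents this.

1. Stain the blood itself with 1 µM DiOC6 and 2 µg/mL Hoechst, and use it within three hours of collection.
2. Load 0.6 mL plus dead volume and pump at 20 µL/min, which gives 100 s⁻¹. Avoid raising the rate, since downstream rolling dominates at 300–500 s⁻¹.
3. Begin imaging at minute ten and keep the blood flowing until minute thirty. This is the essential correction.
4. Segment thrombi at successive times and analyze only crawling cells.

The assay is working when steps favor the upstream direction and cells lie closer to thrombi than matched random tracks. Expect some cells to wander and an occasional healthy donor to lack significant proximity. Evidence on the size of the slowing is limited, so measure it in a separate washed control.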